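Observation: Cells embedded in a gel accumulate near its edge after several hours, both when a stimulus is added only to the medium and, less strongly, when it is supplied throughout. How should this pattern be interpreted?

The likeliest interpretation is directed migration toward the stimulus, on top of a background accumulation that needs no imposed gradient. The stronger response with stimulus only in the medium supports chemotaxis, but endpoint positions alone cannot prove it.

The background has three plausible sources. The stimulus may simply speed cells up, so more reach the edge and become trapped there. Cells may consume or degrade it, or the gel may bind it, so an initially uniform supply becomes a gradient pointing toward the medium. Alternatively, oxygen and nutrients may favour movement or survival near the edge, especially in thick, densely seeded gels.

Start with a no-stimulus control and a time-zero image, which reveal stimulus-independent accumulation and uneven seeding. Then track cells well inside the gel every minute or two, adjusting for their speed. Outward bias before they reach the edge indicates a directional cue, whereas faster random movement followed by arrest indicates trapping. Repeat at about a quarter of the cell density, which should weaken gradients the cells create. Add a viability stain and check gel dimensions, since central death or contraction can mimic migration.

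If tracking is impractical, compare distributions at several early times, including a condition with stimulus only in the gel. Report each condition separately, because subtracting the uniform result could remove real chemotaxis.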